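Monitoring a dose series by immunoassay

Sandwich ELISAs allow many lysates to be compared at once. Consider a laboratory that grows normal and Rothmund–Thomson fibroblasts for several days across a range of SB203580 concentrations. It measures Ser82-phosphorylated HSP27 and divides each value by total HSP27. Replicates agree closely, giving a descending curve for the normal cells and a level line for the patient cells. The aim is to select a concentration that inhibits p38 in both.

A level line here does not establish resistance. The ELISA counts phosphate at Ser82 regardless of which kinase supplied it, and Rothmund–Thomson fibroblasts can maintain that phosphate with p38 inactive. Normalizing to total HSP27 does not correct this.

The concentration should instead be judged at MK2, which p38 modifies directly. Lysates from young, cycling cultures at each dose are run beside their own vehicle control, resolved well around 45–50 kDa, and immunoblotted for total MK2. Activated MK2 migrates as the slower member of a doublet. An effective dose abolishes this upper band while preserving the lower one. The fraction upper/(upper + lower) can be plotted against dose, although it has no validated threshold. If the vehicle sample lacks a doublet, no judgment is possible.

Once the shift is gone, a high ELISA value is no reason to add more inhibitor. Evidence for this dissociation is sparse, so each strain needs its own comparison, and the ELISA serves as a substitute only where it parallels MK2.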